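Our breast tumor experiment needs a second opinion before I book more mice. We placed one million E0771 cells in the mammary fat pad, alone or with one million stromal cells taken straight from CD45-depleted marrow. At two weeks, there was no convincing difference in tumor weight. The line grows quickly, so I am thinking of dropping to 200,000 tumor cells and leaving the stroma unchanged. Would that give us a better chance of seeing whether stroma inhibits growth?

Cut the stroma tenfold and leave the tumor dose alone. Your proposal would give five stromal cells per tumor cell, and extra stroma can erase the inhibition you are looking for. An effect that is readily seen at a ratio of 0.1 can dwindle at 1 and vanish by 2.

Book around twelve mice per arm. Combine 10⁶ E0771 cells with stroma at ratios of 0, 0.1, 1, and 2, and decide beforehand that the 0.1 arm, with 10⁵ stromal cells, is your key test against tumor alone. Add 0.03 if you have room. One further arm should substitute 10⁵ CD45-positive cells, to show whether the effect is particular to stroma. Prepare the marrow exactly as before and keep your two-week weighing.

Low doses can work in the mammary site, but the shape of the curve comes from melanoma, and experience varies between laboratories. Treat this titration as your own check, then replicate the most promising arm with new donors. Describe your first run as finding no clear inhibition at equal numbers.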